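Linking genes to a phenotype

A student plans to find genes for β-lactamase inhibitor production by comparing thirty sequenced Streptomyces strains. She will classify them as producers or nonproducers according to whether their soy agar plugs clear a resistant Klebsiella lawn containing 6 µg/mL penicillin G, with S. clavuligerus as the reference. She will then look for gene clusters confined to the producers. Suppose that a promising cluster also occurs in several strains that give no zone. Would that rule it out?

It would not, because some of her nonproducers might be producers. On Klebsiella pneumoniae ATCC 15380, 6 µg/mL penicillin G reveals clavulanic acid from the reference strain, whereas Streptomyces pratensis grown on soy agar gives zones mainly at ten times that concentration. A strain of this kind could enter the wrong group despite a perfect control, and the genome comparison would inherit the mistake.

The classification must be settled first. Plugs from each apparently inactive culture go onto matched plates at 0, 6 and 60 µg/mL. The lawn must grow evenly at the top dose, and sterile plugs must leave it intact. Clearing only at 60 identifies a missed candidate. It is confirmed if its methanol extract blocks nitrocefin hydrolysis by cell-free β-lactamase while methanol alone does not. Clearing without penicillin indicates antibacterial activity and leaves inhibitor status unresolved.

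Even three blank plates describe only the medium and age tested, since S. pratensis itself loses detectable activity on soy agar by day 12. She should keep the cluster on her list and repeat the comparison with the retested phenotypes.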